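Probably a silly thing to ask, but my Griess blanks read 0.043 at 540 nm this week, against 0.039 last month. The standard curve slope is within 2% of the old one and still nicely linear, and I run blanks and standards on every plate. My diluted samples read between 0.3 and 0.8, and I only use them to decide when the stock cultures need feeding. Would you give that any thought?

No, I wouldn't. A shift of 0.004 is ordinary variation between plates, reagent batches and reader sessions, and both values are typical of a clean Griess blank. It amounts to just over 1% of your lowest sample reading, and the blanks and standards on each plate already correct for it. With the slope steady and the curve linear, it won't affect when you feed the cultures.

I'd only look again if the blank climbed steadily over several runs or turned visibly pink, in which case fresh reagent and fresh water are the usual cure. Carry on as you are.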